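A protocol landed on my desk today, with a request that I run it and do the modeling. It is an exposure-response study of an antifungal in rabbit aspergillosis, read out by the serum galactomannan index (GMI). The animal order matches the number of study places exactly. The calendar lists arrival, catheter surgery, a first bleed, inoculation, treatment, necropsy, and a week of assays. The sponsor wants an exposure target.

The first bleed comes before inoculation, but its result comes after necropsy, and there isn't one spare rabbit. That assumes every animal starts negative. Yet some sit at a high GMI with no infection and never come down. I would mistake them for nonresponders or lose them from already small groups. Nor could I trust change from baseline with the signal near saturation.

So the main edit is moving assay work forward. One run goes into acclimatization, before surgery, with a limit written down in advance. I'll start from the clinical 0.5 and see whether it suits our uninfected animals. Anything over gets resampled and, if still over, replaced. A second run goes within a day before inoculation, and allocation waits for it. If positives turn up, I'll have the feed, bedding, fluids, and antibiotics tested, since the source isn't established.

The order becomes roughly N/(1 − p), for N places and a rejected fraction p. Losing a third would mean half again as many rabbits. There's little evidence on that rate or on how well screening works, so I'll let the earliest arrivals tell me before spending much.

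On-study bleeds fall before dose one, every one to two days, and at euthanasia, and can remain blinded until assay week. Turning positive after inoculation disqualifies nothing. Should a high starter slip through to dosing, its drug levels stay and its GMI goes, decided blind and reported by arm.

For modeling, I'll link pharmacokinetics to GMI and derive each animal's exposure, final index, and area under the GMI curve. Both outcomes go into E = E0 − Emax × X^H/(X50^H + X^H). E0 is the untreated value, Emax the largest drop, X exposure, X50 the exposure giving half that drop, and H the steepness. I need dose fractionation to choose the measure of X, and a licensed comparator at human exposures to anchor the target.

Before signing off, I'll look for low-then-rising controls, inspect the baseline and lungs behind any high plateau, and rerun with the excluded animals to see their influence.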